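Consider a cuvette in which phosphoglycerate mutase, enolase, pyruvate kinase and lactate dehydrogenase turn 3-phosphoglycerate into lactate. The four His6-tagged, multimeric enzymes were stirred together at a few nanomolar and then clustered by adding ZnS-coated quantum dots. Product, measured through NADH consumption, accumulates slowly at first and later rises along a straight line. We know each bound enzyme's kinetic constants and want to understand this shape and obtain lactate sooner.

Let the first enzyme run at v0. Treating downstream steps as irreversible, each freely diffusing intermediate accumulates until Vj·Ij/(Km,j + Ij) = v0, where Vj and Km,j are its consumer's maximum rate and Michaelis constant. Hence Ij = v0·Km,j/(Vj − v0), provided Vj exceeds v0.

Mass balance gives product P = v0·t − ΣIj, a line crossing the time axis at τ = Σ Km,j/(Vj − v0). The delay is the time spent filling those pools.

An intermediate captured within a cluster bypasses its pool, so product appears sooner. Capture should improve when consecutive enzymes are close. Because tags bind quickly and rarely let go, proximity probably reflects arrival time, which premixing leaves uncontrolled.

This suggests adding mutase, enolase, kinase and dehydrogenase to the dots successively, 10 minutes apart. Supplying a quarter of the dots 10 minutes before each enzyme can increase flux again, presumably by incorporating more protein. Reverse order tends to underperform premixing, although proximity alone does not predict that.

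The geometry remains unverified and laboratories report differing outcomes. Compare lags and slopes for both preparations against premixed and dot-free triplicates, unshaken, with equal enzyme concentrations and final incubations.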